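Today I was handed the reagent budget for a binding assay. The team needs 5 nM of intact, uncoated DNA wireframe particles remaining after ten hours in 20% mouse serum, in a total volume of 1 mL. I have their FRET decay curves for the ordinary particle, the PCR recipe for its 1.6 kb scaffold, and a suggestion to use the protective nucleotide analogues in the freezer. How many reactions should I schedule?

My count depends on survival, so I must settle the scaffold recipe first. I am tempted to load it with α-thio-dNTPs and assume little decay. However, folding deteriorates by 35% and is poor at 50%, although the polymerase still copes. I would be buying fragile particles, and I cannot rely on more staples to fix them.

The useful range is about 15–20%. I will take 20%, which means 160 µM standard plus 40 µM thio nucleotide for each base. I can provisionally budget for half surviving, whereas I would allow only a quarter without protection.

That means starting at 10 nM, or 10 pmol. At roughly 0.3–0.8 pmol of purified scaffold per 50 µL reaction, I need about 13–34 reactions, plus allowances for assembly losses and controls.

Those expectations come from a single shape, so I will make a small batch first and image it beside unmodified particles. If it contains more unfolded scaffold, I will reduce the thio share. I will then calculate survival from FRET efficiencies as (E − E_digested)/(E_initial − E_digested), using DNase for the digested baseline, and revise my count.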